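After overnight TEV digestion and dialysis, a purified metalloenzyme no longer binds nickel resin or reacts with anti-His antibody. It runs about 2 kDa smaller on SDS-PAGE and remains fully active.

This is what successful tag removal looks like. A His tag with a short linker and TEV site typically accounts for about 2 kDa, and losing it abolishes both nickel binding and anti-His reactivity. Full activity indicates that the enzyme has kept its fold and catalytic metal.

To finish, pass the sample over nickel resin in about 20 mM imidazole and collect the flow-through and first wash. The tag, any uncut protein and the TEV protease, if His-tagged, will stay behind. If the dialysis buffer contained EDTA or much DTT, exchange it first to protect the resin. Follow with size exclusion if you need a homogeneous sample for crystallography or biophysics. Intact mass will confirm the exact cleavage site, but is optional for routine assays.

Recalculate the molecular weight and extinction coefficient for the cleaved protein, since the part of the TEV site that leaves with an N-terminal tag includes a tyrosine. Store the enzyme in a chelator-free buffer, flash freeze small aliquots at −80 °C, and check that one retains activity after thawing. From here on, follow it by activity or Coomassie staining.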